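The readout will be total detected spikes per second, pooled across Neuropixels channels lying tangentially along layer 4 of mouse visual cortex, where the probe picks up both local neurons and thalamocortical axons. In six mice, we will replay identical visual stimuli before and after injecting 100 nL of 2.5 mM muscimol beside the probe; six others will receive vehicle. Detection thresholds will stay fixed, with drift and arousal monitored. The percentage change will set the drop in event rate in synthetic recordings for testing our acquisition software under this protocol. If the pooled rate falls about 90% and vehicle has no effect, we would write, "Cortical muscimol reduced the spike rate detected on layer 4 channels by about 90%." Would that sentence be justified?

The first thing to weigh is the mixed origin of your spikes. Muscimol should suppress local neurons through GABA-A receptors, while thalamocortical axons can keep firing because their spikes start in the thalamus. The pooled change could therefore differ considerably from the change in cortical neurons alone. Your sentence, however, refers to the spike rate detected on layer 4 channels, which includes both sources. If axonal activity kept the fall well short of 90%, you would see that in the measurement and report the smaller number.

Thalamic firing could also change through lost cortical feedback or drug spread. That would affect an explanation of which cells went quiet, but it would still be a consequence of injecting muscimol into cortex under this protocol, and you make no claim about the route.

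Could something other than the drug produce the fall? Pressure, tissue displacement and elapsed time are shared by the vehicle group, which in your scenario shows no effect. Identical stimuli hold the visual input constant, and your monitoring would reveal drift or a shift in arousal. Fixed thresholds prevent the detector from lowering its criterion as the background quiets. Overlapping spikes may be undercounted at baseline, and some noise crossings may remain afterwards, but both are part of the detected rate you describe.

That leaves the use of the number. Your acquisition software encounters events regardless of whether they come from cell bodies or axons, so the pooled change is the appropriate quantity for setting the drop in your synthetic recordings. Separating the sources would not improve that estimate.

If the six muscimol mice show a fall of about 90% and vehicle has no effect, the sentence is justified as written, and you can go ahead as planned.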